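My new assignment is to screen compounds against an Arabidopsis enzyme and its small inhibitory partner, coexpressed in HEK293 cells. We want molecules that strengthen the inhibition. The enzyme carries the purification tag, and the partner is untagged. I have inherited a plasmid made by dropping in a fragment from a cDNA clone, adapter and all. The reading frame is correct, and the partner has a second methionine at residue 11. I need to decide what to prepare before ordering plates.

I want that adapter gone before I make a screening batch. It might push initiation to residue 11, and the enzyme could pull down the shortened partner just as well. I could then run a whole screen on a complex that cannot be regulated, with nothing odd in the purification. The evidence for this is slim and the adapter may be harmless, but PCR is cheap.

My forward primer will hold just a clamp, a cloning site, a Kozak element and the opening codons. Residue two stays native and the terminus stays untagged, because altering either could disturb inhibition. I will also clone a version starting at residue 11 and read both plasmids from the promoter through the downstream junction.

Ten residues at 0.11 kDa each is only 1.1 kDa, so I need both purified complexes side by side on a high-resolution gel. I expect one band above the short version. Two bands, or equal mobility, means mass spectrometry.

Last, I will compare specific activity and natural-ligand titrations for both complexes and the bare enzyme. If they look alike, I investigate the construct before screening.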